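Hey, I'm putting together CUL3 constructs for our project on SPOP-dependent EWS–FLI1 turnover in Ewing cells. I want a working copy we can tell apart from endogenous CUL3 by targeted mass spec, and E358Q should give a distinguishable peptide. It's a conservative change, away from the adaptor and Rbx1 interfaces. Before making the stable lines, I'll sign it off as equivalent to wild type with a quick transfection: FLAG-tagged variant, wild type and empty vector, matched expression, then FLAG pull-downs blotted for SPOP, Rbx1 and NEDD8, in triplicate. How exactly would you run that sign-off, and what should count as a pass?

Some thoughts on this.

What I need is a CUL3 that supports EWS–FLI1 turnover normally, whereas this pull-down reports assembly and neddylation. Gross misfolding seems unlikely for E358Q, and the blots would catch it. Tag and expression effects are covered by the matched wild type.

But a cullin can bind SPOP and Rbx1, carry NEDD8 and still work poorly. It must also position the substrate and cycle through the COP9 signalosome and CAND1, which contacts much of the scaffold. Distance from the two named interfaces therefore doesn't clear this residue. The disease-causing exon 9 deletion, though far more drastic, retains adaptor binding and neddylation while failing to degrade its substrate normally. SPOP also oligomerizes, so it could bring endogenous CUL3, with its own Rbx1 and NEDD8, into the pull-down. I think E358Q is probably harmless, but a defective version could pass these blots too.

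Would simply blotting for EWS–FLI1 settle it? Endogenous CUL3 could keep degrading it and hide the defect, so I need a rescue experiment.

I'd deplete endogenous CUL3 in the Ewing cells with a UTR-directed siRNA, then transfect resistant wild type, E358Q or empty vector at matched, near-endogenous expression, on three separate days. I'd keep the planned pull-downs, lysing with 1,10-phenanthroline to preserve neddylation, and run a cycloheximide chase for EWS–FLI1 in parallel, enriching for transfected cells if efficiency is low. The assay only counts if depletion clearly slows turnover and wild type restores it.

A pass would be comparable SPOP binding, Rbx1 binding and neddylation, plus an EWS–FLI1 decay rate whose confidence interval lies within a preset margin of wild type, say 30%, and well clear of empty vector. With matching pull-downs alone, I'd record normal assembly and hold the stable lines until the rescue passes.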